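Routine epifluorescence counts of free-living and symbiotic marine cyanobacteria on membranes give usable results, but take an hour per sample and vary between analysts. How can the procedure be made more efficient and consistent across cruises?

I'd count to a fixed precision and standardise what analysts score. Time a few samples first to see where the hour goes.

- Split the sample by size. Start with 10 to 50 mL on 0.2 µm black membranes for Synechococcus, and 1 to 4 L on 5 to 10 µm membranes for symbioses and Trichodesmium. Crocosphaera suits an intermediate volume on 1 to 2 µm.
- Set a stopping rule. Count abundant cells across at least ten random fields until you reach 200 (about ±14% at 95% confidence from counting alone), or 100 for ±20%. Scan whole filters at 100 to 200× for rare forms.
- Fix the method. Keep fixative, storage time, vacuum and filter cubes constant, and check illumination with a fluorescent reference slide.
- Agree on a photographic key. Define the counting units and include an "uncertain" category, since dim symbionts invite disagreement. If Hemiaulus hauckii is abundant but looks empty, gently crush live cells on glass and look for trichomes with heterocysts before recording absence. In North Pacific blooms its Richelia can fluoresce only red and be invisible on membranes.
- Recount 10% of samples blind, and compare analysts on a shared image set before each cruise.

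The largest saving usually comes from moving small cells to flow cytometry, which also handles Prochlorococcus much better. If you have a motorised stage, automated imaging with Fiji or ilastik is worthwhile for larger forms, though symbionts still need checking by eye. Run both methods on 20 to 30 samples before switching, so the record stays comparable.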